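A biochemist would naturally assume that adding the fluorescent tag EGFP to the enzyme SOD1 moves it well clear of a mouse cell's own SOD1. But on native gels, charge and shape count alongside mass. The two nearly coincide, and the tagged enzyme gets credit for both activities.

Pharmacologists likewise find a fatty-acid-linked oligonucleotide drug in an albumin-sized plasma fraction and name albumin as its carrier. Yet the peak can persist without albumin, possibly through similarly sized proteins. In both cases, a position has been taken for an identity.

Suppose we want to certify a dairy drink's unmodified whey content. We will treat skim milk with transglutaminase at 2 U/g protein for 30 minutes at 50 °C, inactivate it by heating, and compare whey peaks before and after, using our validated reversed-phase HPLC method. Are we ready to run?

Not quite, because we too are naming things by position after introducing new molecules. Anything arriving alongside the expected protein joins its total. Retention time is our gel mobility, and cross-linked products are probably our uncounted neighbours, so the certificate could overstate survival.

After this treatment, whey peaks can actually grow while the monomers decline. Undiminished peaks cannot establish preservation. Prepare 0, 1, 2 and 3 U/g samples, identically heated, plus unheated milk. Run them beside milk protein standards on non-reducing 4–20% SDS-PAGE. Whey bands that fade with dose indicate modification, whatever HPLC says, and any percentage taken from them needs calibrated densitometry.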